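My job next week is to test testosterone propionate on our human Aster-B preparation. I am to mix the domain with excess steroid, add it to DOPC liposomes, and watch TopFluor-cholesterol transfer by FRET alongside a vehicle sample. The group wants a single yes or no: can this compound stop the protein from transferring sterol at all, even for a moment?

I recognize this pairing. When Aster-B meets excess testosterone propionate before it meets the liposomes, transfer stalls and then takes off within a run of roughly ten minutes. That causes trouble when someone quotes the opening slope as sustained inhibition, because the lasting effect is only partial. For that measurement I would put the steroid on the liposomes for two minutes and finish with protein.

But what am I being asked? Even a momentary stop counts as a yes. An early flat stretch while the vehicle sample is already transferring would settle it, and later recovery would take nothing away. Switching the order would nearly erase the very thing I need to see.

I need equal solvent in all samples, protein-free controls to show what no transfer looks like, and a baseline reading for normalization. I'll read every ten seconds for at least ten minutes and describe any stall as a temporary block after premixing.

I'm keeping the premix and answering from the early comparison with vehicle.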